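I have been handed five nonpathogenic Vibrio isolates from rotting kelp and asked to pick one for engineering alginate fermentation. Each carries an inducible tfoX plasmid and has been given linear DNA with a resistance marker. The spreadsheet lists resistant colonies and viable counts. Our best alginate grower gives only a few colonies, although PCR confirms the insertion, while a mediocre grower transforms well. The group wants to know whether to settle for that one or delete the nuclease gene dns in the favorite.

Before choosing, I need to ask what these counts measure. TfoX removes the need for chitin, but comEA, comEC and comM also need QstR, which often depends on quorum sensing. Our favorite could have sound machinery that is mostly switched off. Protecting the DNA would leave that problem in place, and I can test for it with a plasmid swap. That goes first.

I will put qstR behind tfoX in one inducible operon, borrowing the genes from another Vibrio if convenient. I must keep tfoX, since qstR does little alone. Every isolate, including the good transformer as my control, gets empty vector, tfoX or both genes. Each replicate receives 300 ng of donor with 3 kb arms matching that isolate.

I will divide resistant colonies by viable cells, correcting for dilution, and compare the logs. Blank plates get recorded as below one over the viable cells screened.

Those few confirmed colonies make the favorite my best prospect. A large jump would suggest that QstR was limiting, and a hundredfold is possible. I expect little change in the control, and I would not count on reviving anything that gives no colonies.

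If the favorite stays weak, I will try a LuxR-responsive fluorescent reporter in dense culture. A dim signal would justify deleting luxO, even with intact regulator genes, whereas a normal signal would not. Added supernatant may not fix such a defect. Because the deletion affects many genes, I would recheck growth and fermentation.

After that, I would measure competence transcripts with and without inducer, since having the genes proves little. Broadly failed induction means changing hosts. Normal induction sends me back to Dns and donor degradation.

The evidence for these rescues is thin, and their advantage over dns deletion is untested, so my own plates must decide. Before promising several edits at once, I will measure co-transformation of an unselected edit under the best condition.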